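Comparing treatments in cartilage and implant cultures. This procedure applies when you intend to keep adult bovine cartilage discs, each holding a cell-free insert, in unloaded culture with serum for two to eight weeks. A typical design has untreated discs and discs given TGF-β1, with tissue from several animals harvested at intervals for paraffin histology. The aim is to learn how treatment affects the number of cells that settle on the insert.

Expect untreated discs to have both more surface erosion and more insert cells, so a ranking by counts can reward deteriorating tissue. Not every lab sees this, which is why step 5 tests it.

1. Fix some discs on day zero to show the starting surface.
2. Stain 4 µm central sections, including the articular surface, with hematoxylin and eosin. Safranin O and collagen II stay strong despite erosion, so their intensity cannot vouch for the surface.
3. Grade erosion blind, to limit bias: 0 is smooth, 1 is loss of the lamina splendens, 2 is moderate superficial erosion, and 3 is complete surface loss.
4. Grade insert cells separately on the same section, so that readings are paired: 0 is none, 1 is 1–4, 2 is 5–19, and 3 is confluent. Keep raw counts for intermediate cases.
5. Compare the grades across animals within each treatment and harvest. Counts that follow erosion, with cells trailing from the surface, indicate a likely confound. If they are unrelated, examine cut-edge outgrowth and direct treatment effects.
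6. Because correcting for erosion could mask inhibition, present both grades unadjusted and interpret them together.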